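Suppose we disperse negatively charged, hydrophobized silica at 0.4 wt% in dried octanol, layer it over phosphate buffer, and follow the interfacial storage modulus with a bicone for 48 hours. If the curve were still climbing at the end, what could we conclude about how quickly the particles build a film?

First time the settling: stand the dispersion over buffer for 48 hours, matching the cell's material and oil depth, and track haze, deposit and supernatant concentration. The need follows from the signal. The modulus comes from torque, and torque can come from particles lying just above the interface as well as within it. This silica settles even in initially dried octanol, so a climbing curve probably includes sediment. Therefore use only readings taken before deposition starts, and call them a film only if independent evidence, such as pendant drop tension below a particle-free blank, shows adsorption.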